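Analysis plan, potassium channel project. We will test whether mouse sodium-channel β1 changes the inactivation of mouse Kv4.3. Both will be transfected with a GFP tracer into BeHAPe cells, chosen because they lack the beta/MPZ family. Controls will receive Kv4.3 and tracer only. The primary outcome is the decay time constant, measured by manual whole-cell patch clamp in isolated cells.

Both groups will be prepared to limit membrane blebs, since routine trituration in fresh medium can leave BeHAPe cells unsealable. Beforehand, we will hold a confluent culture in IMDM with 10% serum for one week and filter its medium at 0.22 µm. The day before recording, transfected cells will be lifted with Versene, washed and resuspended in this conditioned medium, passed through 10 µm mesh with minimal pipetting, and plated sparsely in it. Each dish gets about 30 minutes in bath solution. Because the benefit is partial and only qualitatively documented, a pilot will set our recording targets.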